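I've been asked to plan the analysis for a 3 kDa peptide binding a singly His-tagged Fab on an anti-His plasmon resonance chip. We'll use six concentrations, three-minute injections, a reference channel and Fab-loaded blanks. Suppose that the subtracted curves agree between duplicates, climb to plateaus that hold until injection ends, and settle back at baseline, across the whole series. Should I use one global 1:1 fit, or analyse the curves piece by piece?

One reversible contact is holding my surface together under flow. Anything attached so lightly may leave when a new liquid arrives, and the measurement then includes its departure. I think of evaporated carbon films, which a large dose of ionic liquid can push aside while their wetting is being measured.

The equivalent would be peptide binding prompting Fab release, which blanks can't reproduce. To spoil my fit, enough heavy Fab would have to go to bend the curves, giving downturns or negative tails that worsen with concentration.

Yet these plateaus hold and these tails end at zero, even at the highest concentration. Those are the conditions in which ordinary fitting is appropriate. I'll fit globally, sharing ka and kd across all six concentrations.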